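When an experimental condition disables an indicator, the missing signal is easily read as a biological result. Users of our imaging and cytometry services should know two examples.

Galectin-8 is a protein that collects on ruptured compartments inside macrophages, making injury countable. The calcium-binding compound BAPTA-AM prevents its arrival, so cells seem protected while their membranes remain just as damaged, or more so. Another marker, galectin-3, still reveals the injury.

When yeast run out of glucose, some become acidic inside. Their green reporter, mNeonGreen, dims, probably quenched by acid, while red mScarlet-I stays bright. The culture appears to split by gene activity. In both examples, one marker fails under the condition being studied and another remains usable.

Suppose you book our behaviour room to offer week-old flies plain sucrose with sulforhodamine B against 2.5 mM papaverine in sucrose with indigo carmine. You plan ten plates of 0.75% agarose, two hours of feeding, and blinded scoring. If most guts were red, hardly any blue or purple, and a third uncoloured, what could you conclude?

Your conclusion would also rest on the absence of one marker, the one exposed to the treatment. Indigo carmine corresponds to galectin-8 or the green protein, because papaverine makes it less visible over time, though by no known mechanism. Uncoloured flies might have eaten papaverine, and red flies might have eaten both foods. The result could reflect avoidance, fading or both. Apparent avoidance would be a likely overestimate, and two-thirds participation a minimum.

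No rescoring can repair this, so obtain plates with papaverine in red before quoting either figure. You still need two markers, but can keep the vulnerable one out of the treated food. Use sulforhodamine B at 0.5 mg/mL with papaverine and indigo carmine at 0.25 mg/mL in plain sucrose throughout, with no dye swap. Alternate food positions, and include red sucrose against blue sucrose to measure dye preference.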